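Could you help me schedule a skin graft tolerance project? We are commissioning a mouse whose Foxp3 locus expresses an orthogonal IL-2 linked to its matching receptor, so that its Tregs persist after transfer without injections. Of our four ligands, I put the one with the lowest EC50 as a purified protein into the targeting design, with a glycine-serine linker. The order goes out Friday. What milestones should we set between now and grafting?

Most people would order the mouse and start planning crosses. Hold that order, because every milestone depends on a ligand choice that your EC50 cannot justify. Permanently attached to its receptor, a potent ligand can leave Tregs essentially starved while a much weaker one sustains them. A failed graft would then say little about tolerance.

Make the first milestone a retroviral screen of all four ligands, each with several glycine-serine and CD25-derived linkers long enough to bridge the termini. Evidence for the reversal is narrow, so let this screen decide.

Culture without cytokine beside fed and starved controls. Stain phospho-STAT5 at 15–18 hours after transduction and on day three, including untransduced neighbors. Choose a selective construct with a high ratio of day-five to day-one reporter-positive fraction during withdrawal, backed by Bcl-2 and dye dilution.

Next, knock it into Foxp3 in cultured cells. Verify survival, responses to native cytokines and silence in conventional T cells, which it could make more destructive. Then commission the line and schedule grafts around breeding.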